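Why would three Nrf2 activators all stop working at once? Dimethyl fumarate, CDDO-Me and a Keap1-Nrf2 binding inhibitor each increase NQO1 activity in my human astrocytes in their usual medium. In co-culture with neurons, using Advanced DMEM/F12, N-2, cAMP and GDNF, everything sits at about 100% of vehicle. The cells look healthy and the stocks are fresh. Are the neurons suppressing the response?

Flat percentages can appear when the vehicle cells are already fully induced. Medium based on Advanced DMEM/F12 can do this to astrocytes even with neurons, cAMP and GDNF absent. Your compounds all act through Keap1 and may have nothing left to add, while normalizing hides the high starting point.

Put astrocytes alone, at co-culture density and for the same duration, into their usual medium, your neuronal medium and Neurobasal/B-27. Give each vehicle or 10 nM CDDO-Me for about 30 hours, then measure NQO1 within the linear range. Compare vehicle activity across media, and treated/vehicle within each. An elevated vehicle with induction near 1-fold points to saturation. Nrf2 siRNA should remove that elevation, whereas control siRNA should not.

If so, switch the base before omitting supplements or repeating the plate. You want a baseline close to the usual one with induction preserved. Neurobasal/B-27 is the best first try, but its support is slim and comes from astrocyte monocultures with 20 mM extra KCl, so verify differentiation and induction in your co-culture.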